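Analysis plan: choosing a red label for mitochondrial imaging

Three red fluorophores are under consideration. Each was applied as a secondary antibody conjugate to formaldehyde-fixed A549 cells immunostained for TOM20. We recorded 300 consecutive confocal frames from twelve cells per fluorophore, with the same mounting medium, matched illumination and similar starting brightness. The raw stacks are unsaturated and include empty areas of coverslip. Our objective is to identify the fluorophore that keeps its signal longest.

The primary outcome will be background-corrected whole-cell intensity over time.

That outcome can mislead in living cells, where light-damaged mitochondria may release dye that goes on fluorescing in the endoplasmic reticulum. Such recordings need a mitochondrial mask for every frame. Our cells are fixed, however, and the fluorophores are attached to bound antibodies. Their location does not depend on mitochondrial health, so fading of the whole cell reflects fading of the label, and a single outline is sufficient.

We will draw one region around each cell and another on nearby empty coverslip, then extract their mean intensities, C and B, from the raw frames. Retention at frame n will be calculated as [C(n) − B(n)]/[C(1) − B(1)].

For each cell, we will record the first frame at which retention falls to 0.8 and the retention at frame 300, because differences may emerge late. Cells that never reach 0.8 will be listed as such. Fluorophores will be ranked by median final retention, with individual cells shown to convey the spread.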